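Multistep regression is meant to estimate how strongly activity spreads among neurons. With calcium imaging, however, its answer drops when few cells are recorded, so sparsely sampled animals seem to have weaker propagation. Any score that responds to an incidental trait can separate groups that are otherwise alike.

**Exercise**

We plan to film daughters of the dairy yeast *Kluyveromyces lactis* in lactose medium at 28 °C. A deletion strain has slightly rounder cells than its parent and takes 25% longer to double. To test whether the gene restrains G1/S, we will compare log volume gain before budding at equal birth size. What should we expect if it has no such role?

**Solution**

These groups too differ in a trait that enters the score, and could be separated by that alone. Growth rate takes the place of neuron count, since log gain is rate times duration. With timing unchanged, the mutant would gain 20% less, falsely suggesting a missing inhibitor.

In *Saccharomyces cerevisiae* doubling in 86–124 minutes, size-matched daughters do keep their timing, which makes G1 minutes the right score. For *K. lactis*, that is only a suspicion. Slow the parent to the mutant's rate with another carbon source, time at least 100 daughters per condition, and plot duration against birth size. If the parental curves coincide, compare strains by median minutes within birth-size bins, where an uninvolved gene should score near zero.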